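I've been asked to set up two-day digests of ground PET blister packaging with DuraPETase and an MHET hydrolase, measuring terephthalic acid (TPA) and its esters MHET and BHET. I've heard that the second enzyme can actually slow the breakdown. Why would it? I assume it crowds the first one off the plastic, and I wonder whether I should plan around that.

Crowding is only one possibility; the helper might instead partly block the hydrolase's substrate cleft. What is known is that free KL-MHETase reduces FAST-PETase's one-day conversion of dilute powder despite cleaner product, while a moderate dose leads after two days.

Findings vary by lab, so I'll test mine: fixed DuraPETase with 0, 1/3 and 1 molar equivalent of helper, in triplicate, sampled on both days. I'll score 192.2 g/mol times the combined moles of all three products, over starting PET grams. If a mixture leads at harvest, I'll use it. If both trail, I'll try less helper.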